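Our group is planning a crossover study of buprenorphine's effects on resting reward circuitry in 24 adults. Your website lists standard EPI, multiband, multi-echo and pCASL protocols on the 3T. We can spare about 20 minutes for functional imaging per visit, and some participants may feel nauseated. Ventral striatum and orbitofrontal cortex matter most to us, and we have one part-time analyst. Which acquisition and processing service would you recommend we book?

I'd book multi-echo, because its early echoes recover signal in orbitofrontal cortex and ventral striatum, and it helps separate motion from BOLD changes.

1. Request two 8-minute runs, so nausea needn't cost the whole visit, plus reversed phase-encoding scans.
2. Aim for 2.5 to 3 mm voxels, echoes near 13, 30 and 47 ms, multiband 3 and a TR around 1.5 seconds.
3. Ask for processing with fMRIPrep and tedana, including quality reports and regional time series, to spare your analyst. Have them compare results with and without tedana's independent component denoising, since clean-up may change a drug effect's apparent direction.
4. Record pulse, breathing, oxygen saturation and end-tidal CO2, since buprenorphine's respiratory effects survive multi-echo denoising.

Choose pCASL instead if perfusion is your main question. Single-echo multiband at factor 4 or below is a simpler fallback, with more dropout. Pilot one volunteer first to check orbitofrontal signal.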